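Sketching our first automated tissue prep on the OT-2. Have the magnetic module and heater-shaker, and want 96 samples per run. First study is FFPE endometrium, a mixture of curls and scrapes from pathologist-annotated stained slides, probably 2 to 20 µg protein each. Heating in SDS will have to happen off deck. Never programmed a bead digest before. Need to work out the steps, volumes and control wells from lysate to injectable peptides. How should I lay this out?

I'd run SP3 in one plate with a fixed lysate volume, capping input at about 10 µg so one bead and enzyme dose suits everything. Allow 84 samples, six pooled FFPE lysates (three stained, three unstained), three buffer blanks and three blank slide scrapes. Scatter the controls and randomise curls, scrapes and study groups. A full 96 specimens will need two plates.

Off deck, remove coverslips, dewax and rehydrate as needed. Heat in 50 µL of 2% SDS, 300 mM Tris, pH 8, at 95 °C for 90 minutes, then sonicate and clarify. Run BCA, treating stained samples as approximate, then plate 30 µL per well in a deep-well plate that fits both modules. Leave reduction and alkylation until after the bead washes for the whole plate. Your scrapes are presumably H&E, and doing these steps in H&E lysate can sharply cut peptide yield, probably because of eosin.

On deck, add 10 µL of washed carboxylate beads at 10 µg/µL, then 95 µL acetonitrile to reach 70%. Shake at about 1,000 rpm for 10 minutes, magnetise for 5 and remove the supernatant. Wash three times with 180 µL of 80% ethanol, clearing the last drops with a P20. Add 40 µL of 50 mM ammonium bicarbonate containing 10 mM neutralised TCEP and 40 mM chloroacetamide, and shake covered at 45 °C for 30 minutes. Cool, then add 0.4 µg trypsin/Lys-C in 10 µL of 50 mM ammonium bicarbonate. Seal and shake overnight at 37 °C, ideally off deck under a heated lid to limit condensation.

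Spin, magnetise, transfer the peptides and add 5 µL of 10% formic acid. Magnetise and transfer again, since stray beads block columns. Measure peptide yield and inject about 300 ng, using Evotips or C18 cleanup if colour persists. If pilot runs show residual SDS, add peptide-level SP3 at 95% acetonitrile after acidifying.

The OT-2 has no gripper, so program pauses for plate moves and tip refills, and simulate the script to catch heater-shaker placement restrictions. Pre-wet tips and use air gaps for solvents, and aspirate slowly, offset away from the pellet. Rehearse with dyed liquid, then run 2 and 10 µg of pooled lysate alternating with blanks. If recovery trails your manual prep, adjust magnet and aspiration heights first. The H&E loss occurs with DTT and iodoacetamide and may differ with your reagents, so also compare yields from matched stained and unstained sections in both orders.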